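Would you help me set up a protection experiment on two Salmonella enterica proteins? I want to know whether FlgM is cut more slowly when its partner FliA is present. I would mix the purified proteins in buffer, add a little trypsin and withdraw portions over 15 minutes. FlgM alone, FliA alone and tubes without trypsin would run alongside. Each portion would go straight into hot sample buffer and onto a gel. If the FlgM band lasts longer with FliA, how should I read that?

The detail that matters is that your tubes contain purified proteins and no cells. FlgM and trypsin do give a misleading result in another setting. In live Salmonella enterica briefly shaved with trypsin to identify exposed proteins, FlgM is recovered from the treated cells of some strains but is undetected in digested no-trypsin controls. That unexplained imbalance prevents anyone from assigning surface location by subtraction.

You have no cells to export or release extra FlgM. You also supply a known amount and load it directly, with no supernatant to recover, so the ordinary reading applies.

Keep the starting FlgM and trypsin concentrations equal across the digests, and use enough FliA to bind the FlgM. Use the FliA-only lanes to identify its fragments. As in any protection assay, include a reaction with a nonbinding protein at the same mass as FliA, since added protein competes for the enzyme. Divide each intact FlgM band by its time-zero intensity and plot three independent time courses. If decay is slower specifically with FliA, report that FliA protects FlgM from cleavage.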